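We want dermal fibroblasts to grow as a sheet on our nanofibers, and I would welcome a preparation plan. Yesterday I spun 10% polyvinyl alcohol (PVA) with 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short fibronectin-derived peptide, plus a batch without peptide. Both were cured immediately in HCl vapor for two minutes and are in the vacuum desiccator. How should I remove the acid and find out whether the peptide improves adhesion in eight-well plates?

Move both batches from the desiccator directly into 1 M NaOH and leave them for 12 hours at room temperature, taking precautions for corrosives. Do not rinse beforehand. Your cure has not anchored the peptide, and water or medium would draw it out until the two batches behaved alike. Giving base first retains it while preserving fiber diameter and pore size.

Follow with repeated DMEM washes until the pH no longer departs from that of fresh DMEM. Mount the pieces, expose them to UV for 12 hours, and incubate in DMEM for 6 hours at 37 °C. Check an extract for toxicity, and put any aldehyde quench after the NaOH.

Plate 50,000 fibroblasts in 500 µL per well. A few hours later, shake at 50 rpm for 10 minutes and quantify adherent and suspended cells, since unshaken wells flatter plain PVA. To confirm specificity, add soluble peptide at 100 µg/mL, which should lower attachment while a scrambled version should not. Expect sheets in one to two days, although nobody has established that the peptide stays for weeks.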